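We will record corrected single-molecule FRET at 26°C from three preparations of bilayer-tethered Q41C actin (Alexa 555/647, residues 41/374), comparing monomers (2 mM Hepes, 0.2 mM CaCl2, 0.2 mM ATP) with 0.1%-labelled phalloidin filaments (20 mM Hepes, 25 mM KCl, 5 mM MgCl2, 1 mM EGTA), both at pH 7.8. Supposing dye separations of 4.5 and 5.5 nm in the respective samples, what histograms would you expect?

Taking the usual Förster radius of about 5.1 nm for Alexa 555/647, E = 1/[1 + (r/R₀)⁶] gives roughly 0.68 at 4.5 nm and 0.39 at 5.5 nm. That conversion works best for isolated molecules carrying freely rotating dyes, so the question is whether actin meets those conditions.

In a filament, residue 41 lies close to the C-terminus of a neighbouring subunit, which could add intermolecular FRET. At 0.1% labelling, however, only about 0.2% of labelled subunits have a labelled neighbour along the same strand. With roughly 370 subunits per micrometre, you will average one labelled subunit every 2.7 μm, so most spots on separated filaments will be single molecules.

Packing could also restrict the dyes or change the donor's brightness. Gamma correction determined for each sample handles brightness, although it does not remove a change in R₀. To erase the difference, the product of orientation factor and donor quantum yield would have to rise about 3.3-fold in filaments. With flexible linkers at surface sites, a smaller change is more likely, and even a 30% rise would only move the filament peak to about 0.45.

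Finally, tethering concentrates monomers at a surface, where they could assemble and add a filament-like population. Single-molecule coverage in your low-salt calcium–ATP buffer strongly disfavours this.

I would expect one main FRET peak per sample in all three preparations, near 0.7 for monomers and near 0.4 for filaments, clearly shifted but perhaps with overlapping tails. Their widths will depend on photon counts and dye and protein dynamics. If the two cysteines are labelled randomly, donor-only molecules will add a peak near zero unless you select for one donor and one acceptor. The shift would report greater dye separation in magnesium–phalloidin filaments than in calcium–ATP monomers.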